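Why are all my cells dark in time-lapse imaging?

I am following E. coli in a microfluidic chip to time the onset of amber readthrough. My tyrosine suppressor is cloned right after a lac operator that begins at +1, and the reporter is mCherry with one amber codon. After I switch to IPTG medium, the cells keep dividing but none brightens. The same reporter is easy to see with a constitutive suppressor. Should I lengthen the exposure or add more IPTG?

An operator beginning at +1 becomes the front of your tRNA transcript. It is natural to expect RNase P to clip it off like a normal leader, but a foreign extension can leave a suppressor with no detectable activity. Your constitutive control already shows that the imaging works, and extra IPTG may just produce more unusable RNA.

Rebuild the insert so that the operator stays put and is followed by a hammerhead ribozyme, the mature tRNA, a processable 3′ trailer and a terminator. The hammerhead's 5′ arm should be the reverse complement of the tRNA's first several bases. Above all, put nothing between the cleavage site and the tRNA's first nucleotide. The operator then leaves with the ribozyme.

Image the old construct, the new one and a catalytically dead version, before and after induction. If only the cleaving version brightens, you have good evidence that the extension was responsible. Do run those controls, since this fix may not carry over to every promoter and tRNA. Why host processing falls short is unresolved, and whether a native leader would help has not been tested.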